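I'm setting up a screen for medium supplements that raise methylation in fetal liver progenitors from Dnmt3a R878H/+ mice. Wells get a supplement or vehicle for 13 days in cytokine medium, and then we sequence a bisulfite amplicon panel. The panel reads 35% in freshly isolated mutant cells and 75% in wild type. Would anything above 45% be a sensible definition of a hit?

Your vehicle wells might pass that cutoff. Marrow progenitors of this genotype recover some methylation simply by growing in cytokines, apparently because they keep making partly active DNMT3A. If a quarter to half of your gap closed that way, inert supplements would read 45–55%.

That range is a guess, especially for fetal liver, so first grow vehicle wells for all 13 days. Put vehicle wells on every screening plate too, score supplements as (well − vehicle)/(75 − vehicle), and set the cutoff beyond the vehicle scatter. Plan replication for a window of only 20 points.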